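Things we call dead are often merely weakened, and a sensitive process can run on what is left. Take ORAI calcium channels. Pore mutants flatten the standard calcium entry assay, yet cells keep producing calcium spikes, probably fed by an undetected trickle. Delete all three channel types and the spikes soon stop. Trust the mutant, and you would call the channels dispensable.

Now consider a job in potato.

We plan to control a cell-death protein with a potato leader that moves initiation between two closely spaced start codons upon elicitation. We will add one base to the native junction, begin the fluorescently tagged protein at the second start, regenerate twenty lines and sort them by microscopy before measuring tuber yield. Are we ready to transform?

Again, we are asking a minimal alteration to deliver nothing at all, where very little could be enough. Our frameshift is the pore mutant, our microscope is the entry assay, and cell death is the spiking. The trickle would probably be ribosomes overlooking the first start. So I suspect that even dark plants could develop lesions and lose yield.

We can't solve this by deletion, because we need the protein later. Instead, keep the entire leader and the frameshift, strengthen the first start's Kozak context, and move the starts about 15 nucleotides further apart. Do both. In the only leader examined, each alone leaks, and elicitation still overcomes the combination. For potato that needs confirming, so immunoblot resting and elicited leaves before you choose your lines.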